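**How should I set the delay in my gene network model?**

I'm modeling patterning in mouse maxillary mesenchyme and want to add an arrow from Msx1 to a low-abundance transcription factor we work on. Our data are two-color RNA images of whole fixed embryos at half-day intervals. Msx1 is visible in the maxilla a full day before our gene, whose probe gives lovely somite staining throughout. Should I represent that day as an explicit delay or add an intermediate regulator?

**Best answer**

Find out whether the day is real before fitting either model. Fixed whole mounts can fail to reveal scarce RNA in compact facial tissue. That pushes the weaker gene's apparent onset later, and you could end up inventing a regulator to explain a detection threshold. Your somites show that the probe works, but they do not establish sensitivity in the maxilla. Turning up the probe won't establish it either.

Get both dates from hybridization chain reaction (HCR) on fresh-frozen sections. Dissect fast in cold RNase-free PBS, record each embryo's morphological stage, and freeze the unfixed head in OCT on dry ice. Store the blocks at −80°C. Cut consecutive 12–20 µm sections across the full maxilla onto charged slides.

As starting conditions, use about 15 minutes of cold 4% paraformaldehyde on the slide, followed by five-minute baths of 50%, 70%, and twice 100% ethanol. Rinse with PBS and skip protease for now. After 10–30 minutes of prehybridization at 37°C, hybridize with both probe sets at 4–16 nM, then wash and amplify as usual. Pick the concentration that best separates signal from background in your youngest positive maxilla. Assign your gene the channel with the least autofluorescence, and leave the confocal settings unchanged between samples.

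Count a stage as positive when several embryos show more signal than neighboring no-probe sections. Cover all the formerly blank stages and continue backward until the sections are blank too. If you run out of stages first, onset is at or before your earliest sample. Record the preparation beside each date.

Then model whatever gap remains. If both genes arrive in the same sample, timing cannot orient your arrow. I can't promise that the gap will shrink, because the basis for this advice is a qualitative observation of a different gene in the lower jaw. Setting your sections beside your existing images will answer that.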